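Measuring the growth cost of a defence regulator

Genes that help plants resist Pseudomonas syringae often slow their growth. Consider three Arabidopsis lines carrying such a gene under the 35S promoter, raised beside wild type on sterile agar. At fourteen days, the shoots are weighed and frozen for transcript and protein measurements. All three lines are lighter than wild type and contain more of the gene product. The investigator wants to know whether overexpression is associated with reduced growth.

Most people would begin by comparing each line's expression and weight directly with wild type, and here that is correct.

More is required when the phenotype comes from Pseudomonas-infiltrated leaves. Over about a day, their 35S output can diminish, hold or grow, while native gene induction can remove a transcript excess. Because laboratories obtain inconsistent results for reasons still unknown, such experiments need their own expression check against infected wild type at scoring time.

These seedlings grew on sterile agar. Whatever the gene's role in disease, no infection occurred, and expression was measured in the shoots that were weighed.

Normalise transcript to reference genes that are stable across the genotypes, and protein to total loading. Divide each line's values by those of wild type grown alongside it. Compare shoot weights using replicate plates, and report each line separately with its uncertainty. Higher expression and lower weight across independent lines support the conclusion that overexpression accompanies reduced growth under these conditions.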